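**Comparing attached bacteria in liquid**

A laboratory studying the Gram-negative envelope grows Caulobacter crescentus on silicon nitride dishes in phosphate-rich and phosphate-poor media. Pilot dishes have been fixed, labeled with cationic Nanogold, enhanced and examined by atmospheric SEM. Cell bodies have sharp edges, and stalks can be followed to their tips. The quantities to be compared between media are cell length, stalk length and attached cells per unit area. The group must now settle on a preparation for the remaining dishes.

The choice of stain depends on what will be measured. Enhanced Nanogold falls short when released outer membrane vesicles must be counted, probably because these tiny objects take up too little surface label. That task requires a further membrane counterstain of osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead.

Here, every measurement concerns whole cells or stalks. Gold alone is sufficient for outlines and filamentous structures, and the pilot images already show both. The laboratory should keep its usual preparation, carried out at room temperature as follows.

1. In a fume hood, fix the cultures for 30 minutes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate at pH 7.4, and rinse them.
2. Cover each window with 6 µM positively charged 1.4 nm Nanogold for 20 minutes. The particles bind the negatively charged cell surface.
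3. Wash with distilled water. Three changes of three minutes are a reasonable starting point.
4. Enlarge the particles by gold enhancement for 10 minutes, and repeat the washes.
5. Add glucose at about 10 mg/mL to scavenge radicals formed by the beam.
6. Record images at 30 kV, choosing a magnification, up to about 20,000×, that keeps each cell and its stalk in the frame.

Dishes from both media should be processed together, with fields selected by a rule fixed in advance. Trace each cell body and stalk along its midline, and divide the number of cells by the area surveyed. Because imaging reaches only about 2–3 µm from the film, a stalk that rises out of view should be recorded as incomplete. Summarize each independent culture before comparing the media.

A counterstain would add an overnight incubation and several toxic reagents, and none of these three measurements requires it.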